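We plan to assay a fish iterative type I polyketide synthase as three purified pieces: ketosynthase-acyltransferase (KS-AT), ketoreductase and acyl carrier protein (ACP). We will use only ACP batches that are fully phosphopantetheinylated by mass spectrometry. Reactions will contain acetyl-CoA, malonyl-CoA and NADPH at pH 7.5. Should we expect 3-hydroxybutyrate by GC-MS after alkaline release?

Most people would worry that the ACP lacks its substrate-carrying arm, but your batch check excludes that. I am more concerned that domains built to work joined together must now meet in solution. Stripped of supporting neighbours, an interaction can fade below detection. Similarly, a mutant of the gene activator EWS/FLI can barely work on an isolated DNA repeat yet work on the full promoter, possibly aided by adjacent factors.

Your ACP is the isolated element, so a blank could wrongly condemn the KS. In one bird synthase, the excised carrier loads normally but yields nothing with its active KS. Adjusting boundaries and conditions doesn't help, whereas naturally separate *E. coli* ACP does. The lost tether is an unproven explanation, and your fish enzyme may behave differently.

To find out, compare native and *E. coli* holo-ACP on day one, each at 100 µM with 5 µM KS-AT. Confirm loading and KS priming, and check that the KS inhibitor cerulenin suppresses any product. If both reactions are empty, the KS fragment may be responsible, so move to the uncut enzyme.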